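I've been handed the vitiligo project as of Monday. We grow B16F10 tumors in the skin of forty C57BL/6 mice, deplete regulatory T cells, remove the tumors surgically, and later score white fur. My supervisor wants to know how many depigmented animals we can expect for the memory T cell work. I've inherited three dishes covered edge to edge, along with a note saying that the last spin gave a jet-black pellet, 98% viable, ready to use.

A jet-black pellet from packed dishes is what stops me. B16F10 darkens and turns dendritic when crowded, and such cells give smaller or missing tumors. Our vitiligo depends on those tumors, so I could wait weeks and then blame the depletion for a poor yield. The 98% only tells me that the membranes are intact.

I won't forecast from this batch or inject it. It might recover if thinned, and melanin itself may be harmless, but a new vial costs far less than forty mice.

So I'll thaw today, split when the dish is 50–60% covered, and carry it for three to five passages without ever reaching 80%. I want gray or white at the bottom of every tube. Since 1.5 × 10^6 cells can approach that ceiling in a 10 cm dish within a day, I need to check growth daily.

Forty doses of 2 × 10^5 make 8 × 10^6 cells. Four dishes harvested at 4 × 10^6 each will cover that with plenty spare.

I'll offer a provisional forecast on day 4, provided at least 37 mice have tumors above 2 mm.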